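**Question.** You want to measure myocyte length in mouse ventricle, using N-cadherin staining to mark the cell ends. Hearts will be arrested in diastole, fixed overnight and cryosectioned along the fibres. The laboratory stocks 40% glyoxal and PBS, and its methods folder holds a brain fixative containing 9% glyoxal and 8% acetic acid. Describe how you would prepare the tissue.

**Model answer.** Variable contraction would ordinarily threaten a length measurement, but diastolic arrest standardises that.

The open risk is that the only available recipe was developed for another organ. Success there doesn't show which ingredients a new tissue needs or tolerates, and a supporting ingredient may undo the benefit of the principal one.

In heart, acetic acid does this, although nobody knows why. Even 0.8% reduces N-cadherin signal-to-noise roughly sixfold, so boundaries could be missed and two cells measured as one. The strong brain mixture also shrinks the muscle, distorting the very cells being measured.

I would therefore use plain 3% glyoxal, with no acid or ethanol: 3.75 mL of stock in 46.25 mL PBS. After arrest, I would perfuse through the left ventricle with PBS and then fixative, and immerse overnight at 4°C. Washing would be followed by 15% and 30% sucrose, overnight each, before freezing. Acid would enter the protocol only if a separate test in heart showed a benefit.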